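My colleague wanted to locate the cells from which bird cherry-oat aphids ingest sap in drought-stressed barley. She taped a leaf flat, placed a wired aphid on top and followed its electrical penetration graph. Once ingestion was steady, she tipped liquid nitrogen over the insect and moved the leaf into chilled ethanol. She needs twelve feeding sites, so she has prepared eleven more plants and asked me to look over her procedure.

The most important change is to put the leaf between the nitrogen and the aphid. An exposed insect should cool quickly, but the falling liquid tends to carry it away and drag the stylets out. A perfect trace then has no marker in the tissue.

She should strap the attached leaf to a holder that rotates and has an access hole, with the gold wire anchored on that same holder. Once the aphid has a grip, she can gently roll it underneath, check the signal and pour from above while recording. Powdered dry ice should go on immediately, before transfer to 95% ethanol at −78.5 °C. Leaves that lose the body still deserve inspection, since stylets can remain after it snaps off.

Twelve attempts are also too few. With stylets staying put only once in two or three tries, she needs at least 24 to 36, plus spares for dissection.

Support for this arrangement is practical experience on thin melon leaves, without a measured advantage. She should check retention and cell preservation on a few barley leaves first.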